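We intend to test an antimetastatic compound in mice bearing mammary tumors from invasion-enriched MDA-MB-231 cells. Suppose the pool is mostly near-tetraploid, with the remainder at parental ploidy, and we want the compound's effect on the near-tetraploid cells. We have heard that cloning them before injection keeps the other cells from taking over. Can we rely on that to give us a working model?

Ordinarily one injects the pool and compares metastatic burden between arms, but that can test the drug on the wrong cells. The near-tetraploid population becomes undetectable in almost all tumors, parental-like cells supply the growth, and metastases nearly always share their primary's DNA content.

Let a lesion contain B tumor cells, of which a fraction f belongs to the enriched population. Its enriched burden is f × B. When f is near zero in controls, a drug-induced fall in B says essentially nothing about that population.

Cloning aims to make f equal one, but cannot guarantee that B exceeds zero. These cells could turn out to graft badly even alone, and a given clone need not be invasive. It is a sensible attempt that needs a pilot.

Isolate several near-tetraploid clones, retest invasion, and inject each separately. Measure DNA content by flow cytometry in each inoculum, primary and metastasis, dividing G1 positions by that of diploid human lymphocytes and excluding doublets and mouse stroma. Confirm ancestry with a copy-number difference. Begin dosing only with clones recovered from both primaries and metastases.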